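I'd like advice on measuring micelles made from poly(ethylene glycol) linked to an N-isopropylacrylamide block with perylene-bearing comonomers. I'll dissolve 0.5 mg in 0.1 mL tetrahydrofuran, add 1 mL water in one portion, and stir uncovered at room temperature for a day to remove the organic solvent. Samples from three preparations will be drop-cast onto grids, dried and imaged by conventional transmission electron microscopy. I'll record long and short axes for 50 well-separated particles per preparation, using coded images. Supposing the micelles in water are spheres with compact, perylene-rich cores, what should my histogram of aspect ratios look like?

A polymer chain begins this experiment dissolved in tetrahydrofuran. When the water arrives, the solvent drops to about 9% by volume within seconds, and the perylene-bearing blocks cluster inside a poly(ethylene glycol) corona. Over the following day most of the remaining tetrahydrofuran escapes, along with some water, and the core tightens. By the stated assumption, the chain reaches the grid as part of a compact sphere.

During the next few minutes the droplet shrinks, the corona loses its water, and a meniscus passes over the particle. This could deform it, and a hollow, water-filled vesicle might well buckle or fold. A compact core held together by stacked perylenes, however, has no cavity to collapse. Any settling is mainly towards the support, and a sphere flattened that way still looks circular from above. Reaching an aspect ratio of even 1.5 would require substantial stretching in one direction within the plane, which is unlikely for most such particles. The collapsed corona gives little contrast, so the outline mostly reflects the core.

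The retreating liquid can also push neighbours together, making pairs that resemble rods. Measuring only well-separated particles removes most of these, and an occasional fused pair would add an outlier without shifting the peak. Once in the vacuum, the particle is dehydrated and may be smaller, but its outline should remain round.

The histogram should therefore have a single peak at or just above 1, with a short tail to the right. As a rough estimate, most values should lie between 1.0 and 1.2, with few beyond 1.3 and similar distributions in all three preparations. The mean will slightly exceed 1 even for perfect spheres, because dividing the longer axis by the shorter turns every edge-tracing error into an upward deviation. A reproducible population near 1.5 or 2 would not be expected from these spheres.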